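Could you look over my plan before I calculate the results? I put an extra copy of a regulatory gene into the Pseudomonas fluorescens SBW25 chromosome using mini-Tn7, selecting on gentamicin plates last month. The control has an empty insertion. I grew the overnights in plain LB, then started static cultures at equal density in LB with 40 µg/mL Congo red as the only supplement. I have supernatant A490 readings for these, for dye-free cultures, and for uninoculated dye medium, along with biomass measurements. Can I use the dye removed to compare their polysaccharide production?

Yes, you can analyze these readings in the usual way. Gentamicin causes trouble when it shares a liquid medium with Congo red, because it can precipitate the dye and make it appear bound. Your cells met the antibiotic only during strain construction. Neither the overnights nor the assay tubes contained it, so there is no reason to repeat the experiment on that account.

For each replicate, take the sample absorbance, S, and subtract the reading from the same strain grown without dye, B. This removes the contribution of secreted pigments. With C as the reading from your uninoculated dye medium, percent bound is 100 × [1 − (S − B)/C].

Next, look at your biomass measurements. If the strains grew to different extents, divide binding by biomass so that extra cells are not mistaken for extra production per cell. Then compare the two strains across independent cultures, reporting dye binding as an estimate of exopolysaccharide. Mini-Tn7 insertions are stable without selection, so you do not need a plasmid retention test.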